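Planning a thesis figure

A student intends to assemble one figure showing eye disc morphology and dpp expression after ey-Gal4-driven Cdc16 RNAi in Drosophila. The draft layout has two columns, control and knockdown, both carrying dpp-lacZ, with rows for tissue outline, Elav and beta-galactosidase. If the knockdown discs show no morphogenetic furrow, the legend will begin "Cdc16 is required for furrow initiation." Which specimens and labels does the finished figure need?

The figure needs morphology panels from animals without dpp-lacZ. In this system the knockdown alone permits a furrow to form, although it progresses poorly. When the animals also carry the reporter, no furrow forms. Because discs with only the reporter still make one, the two-column layout would look well controlled while supporting the wrong heading. The enhancement is known for one dpp-lacZ line with one RNAi line and driver, and other stocks need not share it, so the figure should show how the student's own behave.

1. Generate four groups: control and knockdown, each with and without the reporter. Ideally the two knockdown groups are siblings. Rear them at one temperature, under conditions that leave the defect room to become more severe.

2. Stain all four for Elav, and score furrow presence and the Elav-positive fraction of the eye field. Neither measure depends on lacZ.

3. Make the reporter-free pair the main morphology panels. Show the posterior midline, where a furrow and photoreceptors demonstrate that initiation took place.

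4. Add phospho-Mad staining of those same discs to display Dpp activity without a reporter.

5. Place the two knockdown groups side by side with their scores. A consistent difference shows modification by the reporter or by something inherited with it.

6. Present beta-galactosidase in separate expression panels labeled with the full genotype. The reporter remains a reasonable readout. Its total intensity and area are not detectably altered by the knockdown, which agrees with phospho-Mad, but that agreement does not vouch for the shape of the disc.

Write the legend last. Any furrow loss confined to carriers should be described as a phenotype of Cdc16 RNAi in the dpp-lacZ background. When the reporter-free discs show a furrow that has started and lagged, title the figure "Cdc16 knockdown impairs furrow progression."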